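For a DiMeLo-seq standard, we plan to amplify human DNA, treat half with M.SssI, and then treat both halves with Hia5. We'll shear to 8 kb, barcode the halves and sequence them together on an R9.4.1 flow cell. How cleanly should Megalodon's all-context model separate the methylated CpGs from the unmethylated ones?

Best answer: Both of your classes will have a second modification surrounding the one being tested. A classifier that handles either mark alone can fail on the mixture, probably because the resulting signal is new to it.

With Hia5 adding 6mA throughout, expect heavily overlapping CpG scores, not far above chance. You might easily blame an incomplete M.SssI reaction and throw out a good standard.

This model loses much of its CpG accuracy on adenine-methylated R9.4.1 reads. Give the same data to Nanopolish or nanoHiMe, whose hidden Markov models should separate your halves well, with an area under the ROC curve of around 0.9. Set the log-likelihood thresholds at 1.5 for methylated and −1.5 for unmethylated, and leave the middle uncalled. Measure 6mA as its own step, in windows of about 50 bp.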